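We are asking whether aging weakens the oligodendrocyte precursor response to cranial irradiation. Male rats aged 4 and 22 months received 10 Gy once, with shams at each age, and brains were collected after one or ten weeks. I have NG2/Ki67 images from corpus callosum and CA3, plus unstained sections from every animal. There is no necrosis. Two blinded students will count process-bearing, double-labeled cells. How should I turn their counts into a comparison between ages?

Your comparison depends first on which cells the students are counting. Microglia can divide while retaining their processes and can label for NG2 without any necrosis. In young adult rats, dividing microglia become about eightfold more abundant a week after 10 Gy. Their contribution will therefore not cancel against shams, and an apparent age effect could be partly microglial. Both students could agree perfectly and still be wrong.

Begin by labeling fresh sections from every group for Iba1 alongside NG2 and Ki67. CD68 misses too many microglia to serve instead. Have the students follow each Ki67+ nucleus through confocal planes about 0.5 µm apart, requiring label around that nucleus so that a neighbor's process is not credited to it.

The decisive rule is that any Iba1+ cell goes into the microglia/macrophage tally, even if it is strongly NG2+. Only NG2+/Iba1− cells off the vessels qualify as presumptive precursors. Verify on additional NG2/Iba1/PDGFRα sections that almost all such cells express PDGFRα.

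Next, express both dividing populations per cubic millimeter for each age, region and survival time. In every group, find c, the Iba1+ proportion of NG2+/Ki67+ cells. Multiply each uncorrected irradiated-to-sham ratio by (1 − c_irradiated)/(1 − c_sham), and compare ages using these corrected ratios.

Do not borrow c from another group. Contamination probably matters more in CA3, because dividing precursors start out roughly ten times sparser in gray matter, and both responses should have largely faded by ten weeks. How often dividing microglia carry NG2 is uncertain, so your own measurements must settle its importance.

Any group you cannot restain should be reported as proliferating NG2+ cells that may include precursors and microglia. Claims about population growth or oligodendrocyte production will need separate evidence.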